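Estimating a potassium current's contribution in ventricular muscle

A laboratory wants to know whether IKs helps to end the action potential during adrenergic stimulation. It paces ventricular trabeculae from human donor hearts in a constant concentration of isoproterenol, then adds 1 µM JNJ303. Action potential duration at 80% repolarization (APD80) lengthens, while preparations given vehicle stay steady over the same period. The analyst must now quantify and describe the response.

The usual blocker comparison is appropriate. Average about ten beats at baseline and again once the response has settled. For each preparation, calculate 100 × (treated APD80 − baseline APD80) / baseline APD80, and subtract the corresponding change in the time-matched vehicle group. Summarize by donor, give a confidence interval, and report the prolongation as evidence that IKs contributes to repolarization under these conditions.

This reasoning fails when a blocker is carried into a species whose channel responds poorly to it. In adult zebrafish, for example, JNJ303 prolongs the ventricular action potential at a concentration that barely inhibits Kv7.1/KCNE1. An analyst working there must look for slower late repolarization, a stronger effect after IKr block, and inhibition of the fish channel before naming IKs.

These trabeculae are human, and potent block of the human channel is the established action of JNJ303. There is no species gap to bridge, so the drug needs no fresh validation on that account. State the pacing rate, temperature and isoproterenol concentration, since the contribution of IKs depends on them.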